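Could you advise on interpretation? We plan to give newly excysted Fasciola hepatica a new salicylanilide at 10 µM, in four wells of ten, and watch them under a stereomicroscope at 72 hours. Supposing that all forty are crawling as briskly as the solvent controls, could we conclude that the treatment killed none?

You would be judging fate from an outward sign, which misleads when the sign can be present without the outcome. Bacillus spores, for instance, can retain a plasmid's resistance marker yet show none of its fluorescent label, since labelling takes further steps. In fluke assays, the corresponding error needs motionless animals: paralysed juveniles can live for days, and counting them as dead exaggerates killing.

Your supposed result contains no motionless animals. A crawling fluke is alive, and all forty are accounted for.

So yes, score them by eye as planned. Report that 40 of 40 were moving, with no evident motility inhibition and no deaths at 10 µM over 72 hours. That conclusion needs no viability stain.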